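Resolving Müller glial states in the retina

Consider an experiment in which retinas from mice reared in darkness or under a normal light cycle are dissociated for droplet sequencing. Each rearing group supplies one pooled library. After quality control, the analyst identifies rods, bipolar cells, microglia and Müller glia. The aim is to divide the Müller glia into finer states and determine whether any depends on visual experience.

Feature selection should begin while all cell types are still together. Conventional exclusion lists cover mitochondrial, ribosomal, sex and dissociation genes, but a library artifact need not belong to a recognizable family. The protein-coding genes Cmss1 and Cdk8 can be raised across one library, and PCA may then divide similar glia by their library of origin.

The diagnostic is recurrence in unrelated cells. Contrast the two libraries within each retinal type, and collect genes whose log2 fold change is consistently above 1 or consistently below -1. Genes forming a biological program are kept. The miscellaneous remainder joins the conventional list, together with Cmss1, Cdk8, Gm42418 and Malat1. From 3,000 variable glial genes, strike out those listed and carry the best 2,000 into scaling and PCA. No counts are discarded.

Because the evidence for these genes is observational, the analysis should also be run with them included, comparing loadings, markers and library proportions. A credible state withstands their removal, although assigning it firmly to rearing requires replicate libraries.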